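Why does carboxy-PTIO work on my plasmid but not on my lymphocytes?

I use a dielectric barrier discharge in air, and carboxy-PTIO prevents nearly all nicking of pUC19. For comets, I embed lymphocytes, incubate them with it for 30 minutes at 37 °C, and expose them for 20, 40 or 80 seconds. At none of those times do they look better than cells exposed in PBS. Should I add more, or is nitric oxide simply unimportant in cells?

First run slides that receive carboxy-PTIO and never see the discharge. Keep your concentration, embedding and 30 minutes at 37 °C, and put solvent alone, PBS and a positive control such as hydrogen peroxide beside them. Without those slides, you cannot interpret the lack of protection.

Under such conditions, this compound can cause about 60% visually scored damage on its own, and plasma leaves that score where it is. Adding more could make matters worse. Your pUC19 would give no warning, because it has no metabolism, membranes or nucleases to disturb. Do check before assuming this, though. The figure rests on one laboratory and cell type, the mechanism is unknown, and micronucleus and γH2AX readouts in other cells suggest no harm or even protection.

If those slides exceed PBS beyond replicate variation, cut the concentration or incubation, then make sure the revised condition still protects pUC19. If nothing is both harmless and effective, switch scavengers. Avoid anything requiring concentrated DMSO, which injures cells and can dissolve agarose.

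Then repeat your time course with matched vehicle and a zero-second point, at least three times independently, staying below the maximum score. Graph the raw values. If the curve begins high and goes nowhere, the reagent is doing damage. If it begins normally and climbs more slowly than vehicle, you have protection. If it tracks vehicle from zero, you have none, and can start asking about uptake, depletion or whether nitric oxide is involved.

Provided both baselines are low and similar, use protection = 1 − (S − S₀)/(V − V₀). S and V are the exposed scavenger and vehicle scores, and S₀ and V₀ are their zero-second scores. Never apply this to a high plateau, which would look like perfect protection.

Finally, back up any attribution with an unrelated scavenger or direct measurement. Until your control is clean, report the cellular role as undetermined, mention possible reagent damage, and limit your pUC19 claim to naked DNA.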